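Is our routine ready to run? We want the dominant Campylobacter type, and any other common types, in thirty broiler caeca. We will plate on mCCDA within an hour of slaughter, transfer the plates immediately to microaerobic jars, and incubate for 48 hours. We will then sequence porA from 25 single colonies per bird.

Death from oxygen exposure is the usual fear, but your prompt plating and jars deal with that.

My concern is that only growth of a certain form reaches the assay. A handling step that looks neutral can hold back part of its target, leaving you to describe whatever got through. Fibrous water prefilters lose bacteria far smaller than their rating, probably by snagging them internally, and careful counting downstream cannot bring them back.

Your requirement for single colonies is such a gate. Some types probably pass it more easily because of how they grow, so diversity will read low and the apparent winner may be wrong.

The plan needs changing first. Twenty-five matching picks cannot identify the dominant type or rule out common companions, which often grow unnoticed on the same medium. Extra picks will not cure this.

Freeze some of each mixed sample before plating. Once you have your isolates, wash off the whole plate, confluent areas included. Extract DNA from both, with bead beating for the gut contents, and begin with a tenfold dilution against inhibitors. Deeply sequence triplicate porA amplifications, reading proportions from the contents and ability to grow from the wash.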